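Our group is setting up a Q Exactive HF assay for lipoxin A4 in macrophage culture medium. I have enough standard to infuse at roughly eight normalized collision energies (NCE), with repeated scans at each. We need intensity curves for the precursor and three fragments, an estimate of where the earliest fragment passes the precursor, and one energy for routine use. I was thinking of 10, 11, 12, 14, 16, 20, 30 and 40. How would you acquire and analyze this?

The most valuable change is to your settings. On the HF, mediator spectra are often almost identical below about NCE 18, so your first five values could amount to one measurement.

1. Find where the response starts, since 18 is not established for every compound. Compare replicate scans at 10, 18 and 20. If 10 and 18 agree within scatter, put nothing between them. If they differ, add lower points. If all three agree, keep looking upward.

2. Cluster settings just above that edge, then spread out. For an edge near 18, use 10, 18, 20, 22, 24, 27, 32 and 40. If more standard arrives, cover 10 to 60 in unit steps with 15 to 20 scans each.

3. Extract each ion within 5 ppm and divide by the summed intensity of its scan.

4. Leave out points below the edge and fit each ion to a shifted, scaled log-normal curve:

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

   E is NCE, s scales height, δ is the shift, and μ and σ control position and width. Keep σ and E+δ positive. Run bounded Levenberg-Marquardt least squares from a grid of starting values, retaining the lowest Akaike information criterion. You need more than four distinct energies, and the plateau supplies only one.

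5. Plot residuals against NCE, watching for systematic misfit at either end. With dense data, expect them generally to stay under 0.1 in relative intensity.

6. Use the curves only above the edge. For your routine energy, multiply the three fitted fragment curves and take the maximum within that range. If the earliest fragment is already stronger than the precursor on the plateau, report its crossover as unresolved and do not extrapolate.

Repeat the first step if you change mass, charge or instrument.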